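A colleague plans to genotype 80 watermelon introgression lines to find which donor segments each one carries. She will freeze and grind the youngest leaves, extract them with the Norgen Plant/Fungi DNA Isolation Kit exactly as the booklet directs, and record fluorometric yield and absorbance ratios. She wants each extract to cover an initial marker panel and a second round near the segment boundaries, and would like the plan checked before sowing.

I would amend one step. The booklet calls for lysis at 65°C, but young watermelon leaves give about 50% more DNA in this kit when they are lysed at room temperature. Following the printed directions would leave her with a smaller reserve for the boundary markers. The cooler incubation is free, and it adds no degradation that a gel would show.

She can also expect a higher A260/A230, with A260/A280 much as before. She should not report that as proof of cleaner DNA, because a more concentrated extract can have a higher A260/A230 for that reason alone.

The amendment should name the kit, in case someone substitutes Qiagen's DNeasy Plant Mini Kit midway. The little evidence there is for DNeasy points to no gain in watermelon, so those preps should stay at 65°C.

For the Norgen preps, she should mix the frozen powder with lysis buffer, hold it at about 25°C for 10 minutes, and finish as planned. With that edit, I recommend going ahead.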